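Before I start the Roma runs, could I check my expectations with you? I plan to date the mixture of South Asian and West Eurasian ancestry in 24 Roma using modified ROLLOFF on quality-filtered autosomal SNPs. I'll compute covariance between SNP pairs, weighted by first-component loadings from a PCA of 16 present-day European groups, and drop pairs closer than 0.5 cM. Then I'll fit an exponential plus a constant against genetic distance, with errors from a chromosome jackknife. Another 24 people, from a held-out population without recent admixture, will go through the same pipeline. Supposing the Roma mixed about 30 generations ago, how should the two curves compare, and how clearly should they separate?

I'd expect a weak Roma decay against a roughly flat control, and with these weights I wouldn't count on clear separation. Thirty generations gives a curve proportional to exp(−30d), with d in Morgans, so it falls by a factor of e about every 3.3 cM.

Do present-day loadings stand in well enough for the ancestral frequency differences? They needn't be exact, since poor weights mainly reduce amplitude and leave the decay rate alone. But amplitude scales roughly with their squared correlation with the true differences, and your PCA contains only Europeans. Its first component will mostly describe a cline within Europe, which is only loosely related to the South Asian versus West Eurasian contrast. If the correlation were 0.2 instead of 0.7, for illustration, you'd have about twelvefold less signal. With 24 people, that could leave a very unstable date.

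I'd redo the PCA with South Asian and European references, excluding both test groups, and check that the first component separates them. Then the curves should separate clearly, with a date near 30 generations.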